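Was it missing from the start, or lost in handling? Blue-native gels use a dye to drive protein complexes through an electric field. That dye can detach the head of ATP synthase, making intact enzyme look like an unfinished assembly.

Likewise, rice leaves that are briefly fixed and then chemically cleared for imaging can lose their fluorescent reporter signal, possibly because fixative penetrates poorly. Cells that expressed the reporter are then scored as negative.

The chemistry differs, but each loss is easily mistaken for biology.

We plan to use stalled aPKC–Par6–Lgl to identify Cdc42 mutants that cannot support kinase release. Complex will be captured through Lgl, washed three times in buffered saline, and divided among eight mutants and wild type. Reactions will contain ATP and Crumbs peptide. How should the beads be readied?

This assay also treats processed material as native, although processing can take away its least secure parts. The washes correspond to the dye or clearing solution, and the likely casualty is ADP in the kinase pocket. Without it, ATP probably enters with no need for regulated exchange, so defective mutants would pass as functional. Reload ADP to make release depend on the regulators:

1. Transfer beads to 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Add 10 µM ADP, for a time sufficient to minimise ATP-only release.
3. Without rinsing, add 100 µM each of ATP, GTPγS and Crumbs peptide, plus 1.4 µM Cdc42.
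4. Follow release for 15 minutes at 16 °C, alongside a control lacking Cdc42.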